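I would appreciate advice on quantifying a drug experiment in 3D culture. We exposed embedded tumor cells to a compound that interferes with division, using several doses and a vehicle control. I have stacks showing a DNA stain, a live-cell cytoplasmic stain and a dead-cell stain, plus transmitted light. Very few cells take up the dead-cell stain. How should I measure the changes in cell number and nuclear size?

Most people would start by counting nuclei, but your treatment could make that unreliable. Some cells may lose nuclear staining without taking up the dead-cell dye, so they vanish from the analysis, while fragmented nuclei get counted repeatedly. You could overlook around half the cells, although that estimate rests on limited evidence at high dose.

Build your cell list from the cytoplasmic stain, with no nuclear seeding or roundness requirement. Add dead cells, flag bodies seen only in transmitted light, and tally inseparable colonies separately.

Next, find DNA objects independently and allocate them to their surrounding bodies. Call each cell's nucleus intact, fragmented or undetectable, keeping that last group with nuclear size left empty. For every gel, give total cells and divide the fragmented and undetectable counts by that total. Put both fractions next to nuclear size, because they are treatment outcomes too.

Finally, have someone count bodies blind in each condition. Controls should have almost no missing nuclei. Fix and stain for lamin, or try another DNA dye, before concluding that nuclei are physically gone.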